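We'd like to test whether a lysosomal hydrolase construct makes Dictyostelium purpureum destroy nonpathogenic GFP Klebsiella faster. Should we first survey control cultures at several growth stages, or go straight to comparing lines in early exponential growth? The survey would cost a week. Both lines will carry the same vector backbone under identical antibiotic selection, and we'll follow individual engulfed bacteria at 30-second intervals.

Selection might ordinarily be blamed for a difference, but your lines share it equally.

What you don't yet know is how far the control is from the fastest result you could resolve. Wherever that margin is narrow, real improvements get lost in ordinary scatter.

In D. discoideum, early exponential cells destroy Klebsiella in a mere 3–5 minutes. If your species does likewise, going straight ahead could make an effective hydrolase seem useless.

So take the week, and use it to find a slow control. D. discoideum grown to 2–5 × 10⁶/mL has a destruction half-life near 17 minutes and shows no obvious feeding problem. The mechanism is unexplained, so your species may differ. Sample from sparse to dense cultures, looking for the lowest density with a median of 15–20 minutes and normal motility and ingestion. If you find it, fix that choice before examining the construct, and match both lines closely to it.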